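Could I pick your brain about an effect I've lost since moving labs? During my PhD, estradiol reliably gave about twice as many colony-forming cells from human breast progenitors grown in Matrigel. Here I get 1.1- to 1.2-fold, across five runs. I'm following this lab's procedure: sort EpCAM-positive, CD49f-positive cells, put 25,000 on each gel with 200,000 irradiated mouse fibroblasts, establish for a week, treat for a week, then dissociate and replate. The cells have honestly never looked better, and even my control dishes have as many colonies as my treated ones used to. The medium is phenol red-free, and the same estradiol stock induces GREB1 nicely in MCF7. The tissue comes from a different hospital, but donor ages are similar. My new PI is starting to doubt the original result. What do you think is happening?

My best bet is that the 200,000 fibroblasts are masking the effect. Your controls have risen to the old treated level, and irradiated fibroblasts can raise luminal progenitor frequency in Matrigel by themselves, leaving estradiol little to add. Densely seeded progenitors can persist without them, though this may not hold in every lab, so test it directly. Did your PhD gels contain feeders? EGF, pituitary extract or growth factor-rich Matrigel could also raise the baseline, so compare both protocols line by line, including the sort gates.

Next is background estrogen, since phenol red-free medium can still contain steroids from unstripped serum. Third is a saturated colony assay, in which crowded colonies merge and hide a difference. The MCF7 result clears your stock, and I would only pursue the tissue source if the old protocol also fails.

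I would split one donor's sort between your exact PhD protocol and the current one with 200,000, 50,000 or no fibroblasts in the gel. Seed 50,000 progenitors per 50 µL gel in all three feeder arms, since 25,000 alone may survive less well. Give each vehicle or 10 nM estradiol, and add a 100 nM fulvestrant arm to the full-feeder condition. Keep the feeders in the final colony assay constant, replate at two or three dilutions aiming for 50 to 100 colonies per dish, and calculate both frequency and total colony-forming cells per gel. Assay the sorted input too, as controls rising well above it suggest background stimulation.

If fewer feeders lower the baseline and restore the response, you have your explanation and can leave them out of the gels. If fulvestrant lowers the baseline, switch to charcoal-stripped serum and check the supplements. If the effect appears only in sparse dishes, just replate fewer cells. Should none of these help, reduce EGF during treatment, try growth factor-reduced Matrigel, and check ER staining in the primary cells. Measure PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps day seven, since PGR usually rises but can stay flat in responsive cultures. This fraction is largely ER-low, so a tighter gate could exclude the cells that sense the hormone.

Show your PI the absolute counts from both labs, then repeat the informative comparison in three donors, scored blind. Five runs under different conditions don't refute your result, though they may reveal what it depends on.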